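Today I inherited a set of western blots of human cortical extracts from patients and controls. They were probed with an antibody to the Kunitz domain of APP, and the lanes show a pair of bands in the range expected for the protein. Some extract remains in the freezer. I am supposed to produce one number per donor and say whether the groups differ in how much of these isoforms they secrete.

I am tempted to total the pair, but the band near 100 kDa may be one that neither sAPPα nor sAPPβ antibodies detect, perhaps APLP2 or immature APP. Counting it would inflate my numbers. I will stain spare extract for KPI and sAPPα in two colours, with sAPPβ alongside, and quantify only the KPI band matching the upper sAPPα band.

Full-length APP can hide in that band too, so my number will mean pooled APP-KPI. Before I say anything about secretion, I need to see the difference with a cleavage-specific antibody.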